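A patch of pure blue on a brain diffusion map can hide nerve fibres running left to right. Those fibres inflate the ALPS index, which is supposed to reflect water moving along vessels, so researchers try to measure where crossings are unlikely.

Similarly, disease genes look distinctively connected in networks partly because they belong to particular biological functions. Comparing them with genes of matching function removes that contribution. In each field, an incidental trait adds to the score, and where you make the comparison matters.

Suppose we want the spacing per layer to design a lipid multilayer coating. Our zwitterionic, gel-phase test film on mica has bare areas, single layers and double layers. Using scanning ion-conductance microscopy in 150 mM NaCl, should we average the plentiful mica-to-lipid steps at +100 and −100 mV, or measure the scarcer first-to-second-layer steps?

Charge is our hidden fibre, and mica our unmatched control. The gap beneath the pipette is widest near zero charge and narrows for either sign. Neutral lipid thus gains height over charged mica, averaging almost 9 nm for a 5 nm layer, and we would design a coating with too few layers.

Take the second route. Averaging opposite biases leaves the artifact, whereas identical surfaces cancel it. Record both polarities, waiting 2–5 minutes between them, and subtract. That image maps charge contrast, so the stacked step should disappear from it. Then read your spacing from that step in the original scans.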